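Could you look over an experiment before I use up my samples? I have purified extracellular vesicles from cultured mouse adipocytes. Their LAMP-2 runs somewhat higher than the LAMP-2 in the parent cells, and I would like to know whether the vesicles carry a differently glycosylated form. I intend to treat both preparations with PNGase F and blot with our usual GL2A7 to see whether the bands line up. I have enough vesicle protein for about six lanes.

Get a second LAMP-2 antibody before you thaw those vesicles. With GL2A7, the likely outcome of PNGase F treatment is two empty lanes, and you cannot tell whether invisible bands line up. The clone may need a glycan for binding, or it may be upset when the enzyme converts glycosylated asparagine to aspartate. The mechanism is unsettled and experience varies between labs, so test it on your own material.

1. Obtain an antibody shown to detect mouse LAMP-2 after deglycosylation. One against the unglycosylated cytoplasmic tail is a sensible candidate. Tails differ between isoforms, so make sure it recognises one that your vesicles contain.
2. Calculate the expected size as mature residues multiplied by 0.11 kDa. About 390 residues gives 43 kDa, and remaining O-glycans may add to that.
3. Practise on your more plentiful cell lysate. Denature it, divide it, and add PNGase F to one half. Incubate the other half identically without enzyme.
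4. Blot that pair with GL2A7, with the new antibody, and with C54H11 against LAMP-1, a control glycoprotein that this clone still detects after digestion.
5. Read the controls first. If the mock is normal and LAMP-1 is strong and shifted, an empty GL2A7 lane points to lost binding. A LAMP-2 band with the new antibody confirms it. If the mock is empty too, investigate handling or proteolysis.
6. Now run mock and digested vesicles beside mock and digested cells, using the new antibody and a duplicate LAMP-1 blot. This takes four of your six vesicle lanes.

If the vesicle and cell bands converge after digestion, their original difference lay in N-glycosylation. If a gap persists, consider incomplete digestion or other modifications.

Should GL2A7 be your only option, Endo H can compare glycan maturation, with a larger shift suggesting less Golgi processing. It leaves complex glycans attached, so it will not give the mature protein's core mass.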